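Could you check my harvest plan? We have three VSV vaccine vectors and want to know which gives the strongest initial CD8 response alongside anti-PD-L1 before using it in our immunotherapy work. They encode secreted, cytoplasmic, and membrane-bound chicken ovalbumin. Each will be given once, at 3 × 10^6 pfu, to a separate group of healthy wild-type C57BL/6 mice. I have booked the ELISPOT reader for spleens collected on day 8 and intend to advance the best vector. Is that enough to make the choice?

Yes, day 8 suits this question. An early harvest can mislead when VSV encodes a self-antigen overexpressed by the animal's tumor. Those responses can be undetectable at day 10, especially at a reduced dose, and emerge by about day 30. Chicken ovalbumin is foreign to your wild-type mice, however, and they carry no tumor. Their ovalbumin-specific cells have not been subject to self-tolerance and should expand alongside the antiviral cells, peaking at roughly a week. You do not need a month-long cohort to rank initial responses.

1. Randomize mice among the three vectors, balancing age and sex. Keep the dose, route, and antibody schedule identical.
2. Include a vector encoding an irrelevant antigen at the same dose with anti-PD-L1, and a group given antibody alone. These establish the background under your treatment conditions.
3. Collect all spleens on day 8, purify the CD8 cells, and count the viable ones.
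4. Set up replicate IFNγ ELISPOT wells with antigen-presenting cells and the dominant ovalbumin peptide, a VSV peptide, or no peptide. The VSV wells confirm that each vaccination took.
5. Plate two or three cell densities. This deserves particular care, because ovalbumin responses can be large, and merged spots make different vectors look alike.
6. Using countable wells, subtract unstimulated spots from stimulated spots, multiply by 10^6, and divide by the number of CD8 cells plated. This gives net spots per million.
7. Compare groups with the mouse as the unit of replication, and advance the vector with the strongest response above the irrelevant-vector control. If two cannot be distinguished, report a tie and choose on practical grounds.

Describe the outcome as a ranking of acute responses to ovalbumin. Whether the winner controls a tumor is a separate question for your later work. You can keep your reader booking.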